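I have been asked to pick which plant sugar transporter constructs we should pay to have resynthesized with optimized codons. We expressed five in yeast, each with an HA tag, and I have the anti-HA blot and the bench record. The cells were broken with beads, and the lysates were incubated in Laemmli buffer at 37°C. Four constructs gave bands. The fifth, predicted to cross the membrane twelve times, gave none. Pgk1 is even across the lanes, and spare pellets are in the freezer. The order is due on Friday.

Ordering a new gene assumes that the fifth protein is not being made, and I can't conclude that yet. Every sample was warmed in SDS. Although 37°C is the usual gentle choice, it can still erase the band of a very hydrophobic protein, probably through aggregation. Pgk1 is soluble and would not reveal that loss. The four good transporters don't settle it either, because tolerance differs between proteins.

I need to see an unwarmed sample before choosing. Aggregation may be irreversible, so the leftover lysate won't do.

1. I will break a washed spare pellet in the cold, handling untagged yeast identically so that I can recognize background bands.
2. I will digest with DNase I before adding SDS, since DNA keeps unheated lysates viscous.
3. I will add an equal volume of room-temperature 2× Laemmli buffer, for a final 2% SDS and 5% β-mercaptoethanol.
4. I will divide each lysate immediately, leaving half on the bench and half at 37°C for about 45 minutes. If material is short, the bench sample takes priority.
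5. I will run equal amounts in adjacent lanes, include a long exposure, and keep whichever treatment gives the clearest specific band.

A band about 20–25% below the predicted mass would be plausible for an intact membrane protein. If I see one at twice the expected mass, I will heat a separate aliquot to 80–85°C. Losing that band while keeping the monomer would support a dimer.

The evidence for this rescue is thin, and I don't know how often it works, but the paired lanes will answer for our protein. A specific band would remove the reason for the order. If both lanes are empty, I will turn to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks. For now, the order sheet will say "expression unconfirmed."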